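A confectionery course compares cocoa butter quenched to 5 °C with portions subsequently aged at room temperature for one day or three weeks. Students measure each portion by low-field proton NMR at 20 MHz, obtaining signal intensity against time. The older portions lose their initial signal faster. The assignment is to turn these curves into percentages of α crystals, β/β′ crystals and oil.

A crystal's signal initially falls as 1 − ½M₂t², where M₂ measures dipolar broadening. For exp[−½(t/T)²], M₂ = 1/T². Since α has M₂ near 0.007 µs⁻², its T should be about 12 µs. A Gaussian free to reach 8–10 µs instead imitates β/β′ (0.014–0.016 µs⁻²). Fitting one function per phase can thus create substantial false α.

It follows that α should receive only 20 linearly spaced Gaussians within 11–13 µs.

The displaced β/β′ signal needs somewhere to go. Supply 40 functions exp[−½(Bt)²]·sin(At)/(At), linear in A over 0.145–0.190 rad/µs, and 100 exponentials over 17–45 µs. Hold B at the value best fitting tempered butter, around 0.060–0.067 µs⁻¹.

Mobile molecules relax more slowly, so add 100 semisolid exponentials (50 µs–2 ms) and 100 liquid exponentials (2 ms–1.2 s). Space all exponential times logarithmically. To resolve them, follow about 100 µs of free induction decay with CPMG echoes covering the oil's decay.

Because signals add, non-negative least squares yields amplitudes whose normalised class sums estimate the fractions. Some misassignment persists, so verify representative portions by diffraction.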